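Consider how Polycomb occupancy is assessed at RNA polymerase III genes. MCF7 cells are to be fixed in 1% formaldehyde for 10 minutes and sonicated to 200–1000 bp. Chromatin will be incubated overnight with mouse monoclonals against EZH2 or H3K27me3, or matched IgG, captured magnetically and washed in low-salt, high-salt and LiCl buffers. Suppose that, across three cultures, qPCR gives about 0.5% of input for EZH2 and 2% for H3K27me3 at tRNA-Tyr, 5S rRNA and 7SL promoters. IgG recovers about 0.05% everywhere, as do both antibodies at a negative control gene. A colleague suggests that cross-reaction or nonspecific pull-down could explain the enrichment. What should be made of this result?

I have two comparisons here, and I want to know what each leaves uncontrolled. Against IgG at the same loci, EZH2 is enriched tenfold and H3K27me3 fortyfold. Chromatin that simply stuck to beads or immunoglobulin would raise IgG too, and generally sticky antibodies would raise the negative gene. Neither happens.

The targets do differ from the negative gene in being potentially very open and heavily transcribed. Such chromatin can come down with unrelated antibodies, and IgG may underestimate this. Could that, or true cross-reaction, account for the result? It would have to supply most of a tenfold and a fortyfold signal, survive high-salt and LiCl washes, and leave no trace in IgG. It would also have to affect two monoclonals against unrelated epitopes, one on an enzyme and the other on its product. I can imagine a modest contribution, but I think it unlikely to explain both signals.

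I also wonder about copy number, since these genes belong to repeated families. That should cancel, because the same primers count the same copies in the input and the precipitate, and the flat IgG recovery agrees. The measurement does average over amplified copies and cells, however, and fragments of up to 1000 bp include flanking nucleosomes. The mark could therefore sit beside the promoters or on a silent subset of copies.

I would read this as real enrichment of EZH2 and H3K27me3 at or near these Pol III loci, with my colleague's explanation the less likely one. It does not yet show that Polycomb represses them or occupies the copies being transcribed. EZH2 depletion followed by ChIP and measurement of nascent transcripts would test repression and confirm antibody specificity along the way, but the occupancy result is reasonable to report as it stands.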